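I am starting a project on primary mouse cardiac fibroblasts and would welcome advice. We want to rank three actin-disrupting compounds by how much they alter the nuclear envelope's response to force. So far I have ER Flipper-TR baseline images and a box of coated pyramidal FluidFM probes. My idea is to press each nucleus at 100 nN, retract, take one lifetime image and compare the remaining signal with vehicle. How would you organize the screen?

Order sharpened cylinders before you screen anything. A pyramid leaving a deep indentation seems to deliver a second stress, even when coated, so your single image could show envelope and ER lifetimes higher than they were under load. Pyramids also spread more tension into the ER and can make an active compound resemble vehicle. Cylinders act more locally and come out without that extra rise.

These expectations come from a single human line, so begin with a fibroblast pilot.

1. Compare your pyramids with cylinders of similar stiffness, using a 1 µm aperture and 50° bevel. Approach at 1 µm/s, and standardize hold time and retraction speed.

2. Acquire images at baseline, throughout contact, directly after exit and five minutes on.

3. For envelope, ER and contact site, compute loading as indented minus baseline, and withdrawal as first retracted minus last indented.

4. Accept a withdrawal rise only if it exceeds changes in untouched cells and cells left indented for the same total time.

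If the pilot agrees, rank compounds by their envelope loading response relative to vehicle, using cylinders.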